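In Rhodococcus and Gordonia, bacteria with a mycolic acid envelope, an hour in concentrated lysozyme followed by the RNA Solo silica column kit nearly always gives RNA with visible 23S and 16S bands. Beating with 1–3 mm steel beads rarely does, even with the same kit, and lysozyme followed by TRIzol LS fails in at least one strain. Reaching for steel beads or TRIzol because the cells are tough can cost you most of your samples. A method using fine glass beads reportedly works, so this does not rule out all bead beating.

**What should I do by default?**

Incubate about 10 mg of wet cells in 100 µL of 40 mg/mL lysozyme at 37 °C for 1 h, then extract with RNA Solo. Most cultures need no SDS. Brief treatment with 2 mg/mL at room temperature reportedly fails in one Rhodococcus species. Still, it is unproven that the full dose or hour is necessary, since ordinary wall weakening combined with the kit's chemistry could also explain the success.

**Do visible bands mean the RNA is intact?**

Not necessarily, so check each preparation. The 23S:16S ratio is typically near the usual benchmark of 1.5 but sometimes falls below 1, which suggests degradation without proving it. With SDS included in the lysis, the RNA supports RT-qPCR of a strongly induced gene in at least one strain. Treat with DNase and include controls without reverse transcriptase. Whether transcript levels stay unchanged during the hour at 37 °C is unproven.

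**Does the growth medium matter?**

Recovery is reliable from cultures grown in LB, on n-alkanes or with mercuric chloride. It mostly fails in at least some Rhodococcus strains grown on used frying oil and left unwashed.

Wash those pellets with 500 µL of 0.1% Tween 80 and then 500 µL of 0.5% NaCl. At the lysis step, also add 10% SDS in 10 µL aliquots until the solution clears. Washing restores recovery with SDS present, but is unproven without it.

**What if I have another column kit, genus or substrate?**

Run a pilot first. Put 10 mg pellets from three independent cultures through the recipe with your kit, including the washes and SDS if they are oil-grown, and run a gel. If they give enough RNA with 23S:16S ratios above 1, adopt the protocol. If they do not, try RNA Solo if you used another kit, or the washes and SDS if the cells form oily clumps, and repeat the pilot before committing your real samples.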